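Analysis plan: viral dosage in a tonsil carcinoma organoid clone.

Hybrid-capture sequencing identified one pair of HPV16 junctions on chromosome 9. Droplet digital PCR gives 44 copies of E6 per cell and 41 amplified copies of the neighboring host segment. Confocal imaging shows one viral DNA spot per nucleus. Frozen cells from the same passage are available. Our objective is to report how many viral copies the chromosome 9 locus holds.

We will partition the copies before assigning them. Matching counts and one spot cannot exclude a separate virus-only tandem array, whose two host junctions could escape capture.

After checking for episomes with a non-cutting enzyme, we will probe a single-cutter Southern blot for HPV16. The locus estimate will be 44 × junction-band signal / total viral signal, with a 7.9 kb band indicating head-to-tail repeats. We will check this against repeat counts from two-color fiber-FISH, classifying about 100 virus-positive fibers, including those lacking host signal. Until then, 44 will be reported as a whole-cell total.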